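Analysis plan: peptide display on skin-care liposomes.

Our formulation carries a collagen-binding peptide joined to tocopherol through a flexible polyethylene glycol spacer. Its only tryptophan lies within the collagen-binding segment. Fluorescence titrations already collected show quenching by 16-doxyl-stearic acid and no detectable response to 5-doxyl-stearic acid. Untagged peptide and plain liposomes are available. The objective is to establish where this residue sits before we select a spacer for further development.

No depth will be calculated from the doxyl titrations. A buried tryptophan usually responds to both probes, whereas a surface residue can respond to 16-doxyl alone, probably because that mobile group snorkels to the interface. Adopting its nominal depth could put the residue 1–2 nm too deep and prompt a needless redesign.

Water accessibility will be the primary outcome. We will titrate acrylamide into the conjugate with and without liposomes, exciting at 290 nm and correcting for background, dilution and acrylamide absorbance. We will fit I₀/I = 1 + Ksv[Q], where I₀/I is unquenched over quenched intensity and [Q] is acrylamide concentration. Burial should sharply lower the constant Ksv, while retention of roughly 60% or more will favor exposure. Untagged peptide will be run alongside, because Ksv can fall by about a third without binding.

Emission spectra will provide the second measure. A blue shift with brightening on adding liposomes will favor burial. A peak near 350 nm, little intensity change or a red shift will favor exposure. Anchoring can uncover tryptophan that was shielded in aggregates in buffer.

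Binding will be tested separately, since free peptide also looks exposed. Using liposomes labeled with di-8-ANEPPS, we will measure the 455/525 nm excitation ratio R at 670 nm emission and fit R/R₀ = 1 + A[P]/(Kd + [P]). R₀ is the peptide-free ratio, [P] is peptide concentration, A is the limiting fractional change, and Kd is the apparent dissociation constant.

If the conjugate binds and stays accessible, we will place tocopherol in the bilayer and tryptophan at or just above the headgroups. Burial will require both strong protection and matching spectral changes.

This interpretation rests on one peptide family in POPC, and snorkeling does not fully explain an absent 5-doxyl response. We will therefore verify that both probes enter our liposomes.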